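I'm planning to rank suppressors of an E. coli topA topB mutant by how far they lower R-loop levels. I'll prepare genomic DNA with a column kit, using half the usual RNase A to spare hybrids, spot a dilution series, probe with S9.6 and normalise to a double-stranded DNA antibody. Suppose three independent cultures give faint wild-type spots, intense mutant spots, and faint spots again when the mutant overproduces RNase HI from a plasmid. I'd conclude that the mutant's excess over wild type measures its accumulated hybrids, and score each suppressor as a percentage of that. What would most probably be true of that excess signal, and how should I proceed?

A topA topB mutant should accumulate R-loops, so the direction of the result is believable. The dilution series deals with saturation, and the DNA antibody corrects for loading. Neither tells me what S9.6 is binding, however, and scoring percentages requires nearly all of the excess to be hybrid.

S9.6 also binds double-stranded RNA. Silica columns can carry RNA along with DNA, and duplex RNA resists RNase A comparatively well, so halving the enzyme makes carryover more plausible. The DNA antibody would not report it. Subtracting wild type would remove this background only if every strain contained the same amount, and I doubt that they do. The mutant has abnormal supercoiling, disturbed transcription and poor growth, any of which could change the amount of antisense or structured RNA per unit of DNA.

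Does the RNase HI rescue settle it? The enzyme is specific for hybrids, but here it acts in living cells over generations. Relieving R-loop stress also improves growth and transcription, so any abnormal RNA produced downstream of that stress would disappear too. The rescue shows that the signal depends on hybrids in the cell, without showing that the material on the membrane is hybrid. A suppressor could similarly dim its spot by changing RNA content, and three cultures would reproduce the error.

I expect the excess to contain real hybrids, with a substantial risk that much of it is double-stranded RNA. I cannot predict the share, but it could vary enough between strains to reorder the ranking.

I would therefore treat every purified preparation with RNase III, under conditions that preserve a synthetic hybrid, then split it for mock or RNase H digestion in the tube before spotting. I would take the DNA-normalised signal removed by RNase H as the hybrid measurement, and express each suppressor's excess over wild type as a percentage of the mutant's corrected excess.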